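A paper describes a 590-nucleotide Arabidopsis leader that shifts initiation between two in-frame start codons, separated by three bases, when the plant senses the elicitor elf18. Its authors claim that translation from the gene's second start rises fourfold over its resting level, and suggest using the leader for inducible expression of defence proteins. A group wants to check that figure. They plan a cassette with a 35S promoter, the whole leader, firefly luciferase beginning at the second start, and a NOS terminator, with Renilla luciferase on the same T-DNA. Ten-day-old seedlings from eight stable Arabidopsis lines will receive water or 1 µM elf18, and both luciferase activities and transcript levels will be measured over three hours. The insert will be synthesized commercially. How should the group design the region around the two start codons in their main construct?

The claim concerns the second start alone, so I need to know what else would make light. The native arrangement is ATG NNN ATG. With luciferase fused at the second ATG, ribosomes starting at the first make the same enzyme with two extra residues, almost certainly active. I would be measuring the sum of both starts, and a real shift between them could leave that sum nearly unchanged.

Could I simply mutate the first ATG? That makes the signal specific, but the resting seedlings would no longer represent the authors' baseline. Scanning ribosomes normally captured by the first start would reach the second even in water, which risks raising the denominator and erasing the induction. The first start has to keep capturing ribosomes without producing luciferase.

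Adding one base to the spacer does that by moving the first start out of frame. Placement matters, because the first spacer base is both +4 for the first start and position minus three for the second. If I duplicate that base, both starts keep their most influential neighbours. A single base could still disturb RNA structure, but it is a much smaller intervention than removing the competing start.

Ribosomes in the shifted frame will terminate early, which might provoke nonsense-mediated decay. The planned transcript measurements let me correct for that, and also show whether elf18 alters 35S output or Renilla expression. Insertion position matters little, since each line is compared with itself. Luciferase already present could blunt the rise, so the time course will say more than one endpoint.

I am confident that the in-frame fusion cannot test the figure, and fairly confident that the insertion will preserve regulation. I would order the whole leader with both ATGs intact and the first spacer base duplicated, leaving only the second in frame with luciferase. Before synthesis, I would check that the fusion retains the native base immediately after the second ATG.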